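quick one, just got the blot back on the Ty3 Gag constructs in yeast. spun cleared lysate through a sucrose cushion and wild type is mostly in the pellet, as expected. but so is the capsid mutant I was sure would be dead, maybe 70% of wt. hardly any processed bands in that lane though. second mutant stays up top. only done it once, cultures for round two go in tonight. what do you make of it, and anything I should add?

My bet is that the mutant is pelleting as aggregates or misassembled particles, so it may well still be dead. A cushion only tells you that Gag is in something large, and Ty3 processing depends on proper assembly, so the missing bands fit that reading. The more interesting possibility is that it assembles but fails to mature, perhaps through poor Gag3-Pol3 incorporation or protease activation. It could also be sitting in large RNA complexes. The second mutant looks assembly defective, and is a useful sign that soluble Gag isn't just carrying through. I wouldn't put weight on the 70% yet, particularly as you're comparing one precursor band with several processed ones.

Tonight, add a protease-dead construct if you have one, since that shows how assembled but unprocessed Gag behaves, plus an empty vector. Use independent transformants, match induction time and harvest density, and grow enough extra to freeze pellets and fix some cells for EM.

At harvest, keep whole-cell lysate and the clearing-spin pellet, and load equivalent fractions of input, supernatant and cushion pellet. That catches expression differences and insoluble Gag lost early. Quantify all Gag species together as a fraction of input on an unsaturated blot.

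The most useful addition is a linear sucrose gradient, say 20 to 60%, with a spin short enough that wild type stays partway down. A peak near wild type or the protease-dead control supports particles, while a smear or material at the bottom suggests aggregates. If you can't fit that in, treat split lysates with RNase A or about 0.5 M NaCl before the cushion, with wild type alongside. Selective loss of the mutant pellet suggests loose complexes or unstable particles, though resistance won't exclude aggregates.

If it does form a peak, look at it by negative stain EM and blot for RT or integrase to check Pol incorporation. A transposition assay will then tell you whether it really is dead.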